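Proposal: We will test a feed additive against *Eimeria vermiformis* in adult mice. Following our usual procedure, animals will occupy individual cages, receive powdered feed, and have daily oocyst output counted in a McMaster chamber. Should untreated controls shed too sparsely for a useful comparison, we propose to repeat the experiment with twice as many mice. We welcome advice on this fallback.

Review: The fallback preserves a condition that was presumably chosen for ease of counting, namely that each animal lives alone. Arrangements of that kind are easily treated as neutral, although they can affect the host and hence the infection. If one is suppressing the baseline, a larger repeat reproduces the weakness. You could spend twice the animals and still reject a useful additive.

I can't say that isolation does this to *Eimeria*. It can with *Cryptosporidium parvum* in immunosuppressed mice, where the share shedding drops from roughly 95% in fours to under 60% alone, and counts fall steeply. With the mechanism unknown, that is grounds for a check.

Please replace the doubling with a small housing comparison, ideally run first. Keep untreated infected mice singly and in several cages of four, holding shipment, feed and inoculum constant. Sample every marked mouse in the same way, for about ten minutes in a clean beaker at a fixed hour, and compare oocysts per gram. If only the grouped mice shed adequately, run the trial in fours, randomize and analyze by cage, and separate animals only for collection.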